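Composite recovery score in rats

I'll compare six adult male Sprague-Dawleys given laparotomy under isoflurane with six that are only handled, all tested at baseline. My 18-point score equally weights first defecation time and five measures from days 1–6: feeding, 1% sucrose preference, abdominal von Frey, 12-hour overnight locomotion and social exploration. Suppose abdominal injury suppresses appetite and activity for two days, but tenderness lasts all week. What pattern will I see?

With six equally weighted items, I get three points each, and I'll assume higher means better recovery. Early on, feeding, locomotion and von Frey all lose points, probably alongside social exploration and delayed defecation. Sucrose preference may move less, because it is a ratio and can hold up when intake falls.

Could isoflurane produce the dip, given that controls are only handled? It would need to suppress feeding and activity for a day or two, but it clears quickly, and effects of a brief exposure in adult rats mostly fade within hours. It may contribute to delayed defecation and slightly to day 1, but would hardly explain week-long abdominal tenderness.

I also wonder whether the total will obscure that tenderness. Von Frey supplies only a sixth of the score, so a sore rat can look mostly recovered, although the component itself will still show it.

I expect controls to stay near 18, while operated rats score lowest on days 1–2, rebound around days 3–4, and remain roughly one to three points below controls through day 6. If the one-off defecation score is carried into each daily total, it adds a fixed deficit. I would plot von Frey alongside the total, since the late gap will be clearer there.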